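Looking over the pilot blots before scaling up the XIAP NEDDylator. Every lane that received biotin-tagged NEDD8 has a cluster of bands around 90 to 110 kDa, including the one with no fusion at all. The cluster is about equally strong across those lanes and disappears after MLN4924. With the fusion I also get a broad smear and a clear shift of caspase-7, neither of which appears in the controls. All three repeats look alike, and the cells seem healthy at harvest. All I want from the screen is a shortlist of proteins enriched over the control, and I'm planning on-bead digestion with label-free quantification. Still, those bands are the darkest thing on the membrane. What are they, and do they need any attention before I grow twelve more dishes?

They are almost certainly neddylated cullins, and they need no fixing. Cullins are NEDD8's main natural targets, and the size, MLN4924 sensitivity and presence without the fusion all fit. With a reproducible, fusion-dependent smear and caspase-7 shift, go ahead and grow the dishes.

Cullin peptides will be abundant but should sit near a 1:1 ratio, making them a handy check on pulldown consistency. Use tagged NEDD8 without the fusion as your control, with at least three biological replicates each, and lyse and wash under denaturing conditions so that cullin partners don't come along. Leave out MLN4924, which also blocks the NEDDylator.

When making the shortlist, keep proteins found in every fusion replicate but no controls, since ratio filters can discard them. Caspase-7 may well be one.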